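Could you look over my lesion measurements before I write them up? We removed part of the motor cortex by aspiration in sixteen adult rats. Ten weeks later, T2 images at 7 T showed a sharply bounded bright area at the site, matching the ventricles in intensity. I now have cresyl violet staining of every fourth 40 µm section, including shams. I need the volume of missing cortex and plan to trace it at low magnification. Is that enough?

Yes, go ahead. Extra care is needed when NMDA kills neurons but leaves tissue in place. There, the one-hour T2 signal identifies successful infusions but overstates damage about fivefold. Glia also blur cresyl violet borders, so low-power tracing may find half of what NeuN shows, or less after months. Even that varies between labs and needs checking locally.

You aspirated the tissue and are measuring what is missing. Your border lies between tissue and empty space, which cresyl violet shows well. At ten weeks, the ventricle-like brightness is fluid in the cavity. You do not need NeuN for this.

Outline the gap on each sampled section, using matched sham sections to reconstruct the original surface. Sum the areas and multiply by 0.16 mm. Sample more densely if the coefficient of error exceeds 7%. Because cavity walls can collapse, also compare remaining cortical volume with that of shams. Check a few outlines against the scans, allowing for shrinkage during processing, and report the result as the volume of missing cortex.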